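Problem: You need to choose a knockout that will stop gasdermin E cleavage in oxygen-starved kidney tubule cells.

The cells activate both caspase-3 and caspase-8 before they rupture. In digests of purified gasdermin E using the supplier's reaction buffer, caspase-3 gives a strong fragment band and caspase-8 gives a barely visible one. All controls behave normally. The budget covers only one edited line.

Most people would order the caspase-3 knockout. However, oxygen-starved cells can acidify, and a neutral buffer may understate caspase-8, which appears to cut the same Asp270 site much better at pH 6.5.

Before ordering, measure intracellular pH during oxygen deprivation. Repeat both digests, with enzyme-free controls, at pH 7.4, 7.0, 6.5 and your measured value. Then transiently knock down each caspase under that stress, and edit the one whose loss suppresses cleavage. Evidence that caspase-8 bypasses caspase-3 in acidified cells is limited, so let these checks decide.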